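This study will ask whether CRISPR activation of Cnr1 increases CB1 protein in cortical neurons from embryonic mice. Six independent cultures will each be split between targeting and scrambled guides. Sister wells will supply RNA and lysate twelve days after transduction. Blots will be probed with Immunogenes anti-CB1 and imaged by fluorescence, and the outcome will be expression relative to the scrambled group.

The two bands detected by this antibody respond unequally to Cnr1 activation. The minor one, at about 45 kDa, increases around two- to fivefold, and the major one, at about 33 kDa, does not clearly move. An analysis of the major band would therefore miss the effect, and a combined measurement would shrink it.

Because findings vary among laboratories, we will verify the pattern in our material. After confirming increased mRNA, we will blot a twofold dilution series from both groups and accept only readings within each band's linear range.

Each band will have its own measurement region. Its intensity will be divided by β-actin in the same lane, and that ratio by the corresponding band's mean ratio in scrambled controls. The 45 kDa fold change will be the provisional primary outcome, and the 33 kDa fold change will be reported beside it even if flat.

An increase confined to one band will be confirmed with a second antibody. If both bands stay level, we will test another antibody before declaring a negative result.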